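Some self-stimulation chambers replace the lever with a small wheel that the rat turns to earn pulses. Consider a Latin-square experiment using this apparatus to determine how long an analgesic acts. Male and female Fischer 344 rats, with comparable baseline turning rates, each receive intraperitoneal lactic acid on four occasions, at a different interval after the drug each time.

The crucial detail is that Fischer 344 females will be injected repeatedly. A single 5.4% exposure can practically eliminate their responding, without full recovery in two weeks, and should be avoided. About 1.8% depresses their maximal rate as 5.4% does in males (1 ml/kg), however alike the baselines.

Establish each sex's concentration with an ascending series, aiming for equivalent, partial suppression, and require the original baseline before every period. These lever-based values are tentative, and agreement among laboratories is uneven, so confirm them on the wheel.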